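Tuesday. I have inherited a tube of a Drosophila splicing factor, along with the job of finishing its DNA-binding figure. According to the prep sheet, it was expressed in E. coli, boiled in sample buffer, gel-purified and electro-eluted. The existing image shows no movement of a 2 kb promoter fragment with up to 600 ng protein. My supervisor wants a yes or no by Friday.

Simply rerunning this could reproduce a false negative. A splicing factor might keep E. coli RNA through all that boiling and electrophoresis, leaving little room for DNA. I can't predict whether mine does.

I'll pretreat one aliquot with RNase, mock-treat its twin, and titrate them on one gel. I also need promoter plus RNase alone, in case the enzyme shifts it. Before answering no, I'll spin the digest to confirm solubility and check for leftover RNA by gel and absorbance. If I find pelleted protein or stubborn RNA, I'll try anion exchange or on-column urea washes and refolding.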